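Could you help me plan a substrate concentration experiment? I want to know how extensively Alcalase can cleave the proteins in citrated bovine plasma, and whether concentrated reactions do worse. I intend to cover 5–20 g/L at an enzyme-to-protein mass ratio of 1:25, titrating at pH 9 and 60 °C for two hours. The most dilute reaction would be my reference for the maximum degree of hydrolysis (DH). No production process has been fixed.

Put a dialysis step ahead of the whole series, including your reference. Untreated plasma at 5 g/L reaches only about two thirds of the DH of dialysed plasma, so it cannot stand for the maximum. At 20 g/L it reaches about half. That widening gap looks like substrate inhibition, yet dialysed plasma gives close to 20% over your entire range.

Here is the plan.

1. Seal the plasma in a cellulose membrane with a 14 kDa cutoff and immerse it in distilled water.
2. Renew the water until conductivity is under 1 µS/cm.
3. Determine the protein concentration of the recovered plasma.
4. Make each dilution from that figure, and add 40 mg of enzyme per gram of protein.
5. Run the titrations as you proposed.

Why this works is unsettled. Removal of small solutes is one candidate and alteration of the proteins is another, so don't assume that rapid desalting is equivalent.

Should you later commit to a process using untreated plasma, measure that material separately. For your present question, use the dialysed series.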